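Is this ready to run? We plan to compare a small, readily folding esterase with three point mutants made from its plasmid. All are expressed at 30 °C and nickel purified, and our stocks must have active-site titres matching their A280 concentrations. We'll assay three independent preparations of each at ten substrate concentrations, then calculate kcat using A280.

Dividing by total protein always makes me ask how much of it works, because idle molecules inflate the count and make the rest seem slow. That probably explains why enterokinase, a difficult folder, can show severalfold different kcat values when only its codon usage or expression temperature changes, despite affinity purification.

Such an error requires a gap between protein present and protein active. Your titres close that gap, and your variants already share a gene and temperature, so production differences won't pose as mutational effects.

Yes, it's ready. Divide each Vmax by the A280 concentration and compare the variants against the scatter among preparations.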